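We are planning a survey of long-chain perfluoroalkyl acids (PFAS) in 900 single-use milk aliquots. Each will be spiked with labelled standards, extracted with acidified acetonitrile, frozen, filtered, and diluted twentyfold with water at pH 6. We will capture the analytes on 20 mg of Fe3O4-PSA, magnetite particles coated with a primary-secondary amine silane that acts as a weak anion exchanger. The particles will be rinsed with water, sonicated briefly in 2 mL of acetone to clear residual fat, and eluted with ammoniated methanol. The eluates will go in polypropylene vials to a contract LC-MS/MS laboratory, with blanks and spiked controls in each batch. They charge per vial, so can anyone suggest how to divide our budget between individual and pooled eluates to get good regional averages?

Pooling can give good regional means cheaply, provided the eluates contain the PFAS that were in the milk. A low regional result could mean clean milk or analyte discarded during preparation, so I followed the compounds through your steps.

Acidified acetonitrile is a sensible extractant for protein-bound acids. Twentyfold dilution leaves little solvent to hinder capture, and at a final pH of 6 the amines should be charged. Ammoniated methanol is a suitable eluent, polypropylene is conventional, and your blanks address contamination.

The acetone step is less secure. Conventional weak anion exchange cartridges tolerate organic washes, which makes it look harmless. But long-chain PFAS may be held on your particles substantially by their fluorinated tails, as well as by charge. Acetone removes that hydrophobic contribution and, after an unbuffered water rinse, may favour neutral amines. Primary amines can also react with acetone. Sonication could therefore strip the analytes along with the fat. I consider this a serious risk, though I cannot predict the size of the loss.

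Would your controls catch it? Labelled standards correct proportional losses, so calculated recoveries could look acceptable while the actual signal collapses and ordinary samples become non-detects. The batch controls might eventually reveal that, but if vials are shipped together, the irreplaceable aliquots will already be gone. Pooling cannot restore the missing material.

Spend your first dozen or so vials on expendable milk spiked near the expected concentrations. Process triplicates with and without the acetone step, and submit the acetone washes as well as the eluates, with unspiked milk and a blank. For this test, add the labelled standards just before analysis so that you measure absolute recovery. If the acetone carries appreciable PFAS, omit it, provided the unwashed eluates measure cleanly.

Once recovery is demonstrated, I would put roughly three quarters of the remaining budget into several independent, equal-contribution pools per region, with about ten samples each, and the rest into randomly chosen individuals to estimate spread. Leave all 900 aliquots frozen until that small test comes back.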